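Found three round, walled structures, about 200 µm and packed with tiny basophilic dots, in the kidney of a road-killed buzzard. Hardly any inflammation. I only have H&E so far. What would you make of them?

My best bet is haemosporidian megalomeronts, most likely Leucocytozoon, which is common in buzzards. The dots would be merozoites, and intact megalomeronts often provoke little reaction, so they may well be incidental. H&E alone won't settle the genus, though.

I'd work through it in this order:

1. Examine them under oil. Dots grouped into cytomeres support a haemosporidian, and a hugely enlarged host nucleus favours a Leucocytozoon megalomeront. Without that nucleus, Haemoproteus remains possible, as do ordinary Leucocytozoon meronts packed inside a vessel whose wall mimics a capsule. Look for a cellular lining, erythrocytes inside an intact wall and branches, and if you see them, add a smooth muscle actin stain, since no single feature proves a vessel.
2. Check the location and contents for alternatives. Renal coccidia develop in tubular epithelium, usually with gamonts or oocysts nearby. Crescent-shaped zoites suggest a cyst-forming coccidian, while bacterial emboli are finer, uniform and intravascular.
3. Cut six to eight spare sections onto charged slides now, before the structures are lost to further trimming. Use Gram and PAS if bacteria or fungi remain plausible.
4. Request in situ hybridization for Leucocytozoon and Haemoproteus, which ties the identity to the structures. Failing that, use cytochrome b PCR and sequencing on frozen kidney, or a short amplicon from the block, remembering that circulating gametocytes also give a positive.
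5. Look through the heart, lung, liver, spleen and brain for more, especially ruptured ones with haemorrhage or necrosis.

For now, I'd record them as "large protozoal structures consistent with haemosporidian tissue stages, stage undetermined, with minimal host reaction."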